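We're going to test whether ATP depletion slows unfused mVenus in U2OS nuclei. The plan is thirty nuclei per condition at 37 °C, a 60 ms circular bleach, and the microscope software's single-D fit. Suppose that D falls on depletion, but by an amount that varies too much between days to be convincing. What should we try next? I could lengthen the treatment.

Before changing the biology, consider that your fit has only one way to describe a delayed recovery. A model with a single adjustable speed will turn that speed down whether everything slows a little or a handful of molecules slow enormously.

Here the handful would be mVenus that moves too sluggishly to leave the beam, and so takes more than its share of bleaching. If depletion creates a few percent of it, varying from day to day, you could get an erratic fall in D and blame the whole nucleoplasm. Some labs detect a slow pool of free fluorescent protein and others don't, so this needs checking in your cells.

Reanalyse the curves with a model that keeps molecules inside the measured nucleus and reproduces both the 60 ms bleach and the gap before imaging. Begin with no slow pool in either condition, and keep the tail in the fit. Look for an early deviation in the averaged residuals that returns each day. Then try a second pool, starting at 5% and 1 µm²/s with the rest at 50 µm²/s, and accept it only where that deviation disappears. Compare the fast D and the slow fraction individually, with confidence intervals from resampling independent experiments.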